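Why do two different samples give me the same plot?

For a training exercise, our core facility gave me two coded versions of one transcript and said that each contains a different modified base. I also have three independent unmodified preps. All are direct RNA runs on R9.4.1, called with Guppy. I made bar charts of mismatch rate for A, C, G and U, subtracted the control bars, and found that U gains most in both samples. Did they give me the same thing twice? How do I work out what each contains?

They may well be different. Pseudouridine and biotinylated cytidine, for example, can both produce that chart. U is this setup's weakest call and can absorb most of the extra errors caused by a modification on another base. Your subtraction removes the starting level but preserves that misleading gain.

Do the subtraction before grouping by base. For every coordinate, take mismatches / (matches + mismatches), then remove the mean control value for that coordinate. Let the variation among your preps tell you how much depth you need and which differences are just noise.

Now order the coordinates by difference and count the reference letters in the first and last twentieth of the list. You want a letter overrepresented among the biggest gains, compared with both the opposite end and the entire RNA. Expect C for a modified cytidine and U for pseudouridine. Move the cutoff to check stability, and run control against control, which should favor nothing.

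You will get a likely parent base without its exact chemistry, and 2′-O-methyl groups can fool the ranking. The evidence behind it is narrow, so check your answers against the facility's key.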